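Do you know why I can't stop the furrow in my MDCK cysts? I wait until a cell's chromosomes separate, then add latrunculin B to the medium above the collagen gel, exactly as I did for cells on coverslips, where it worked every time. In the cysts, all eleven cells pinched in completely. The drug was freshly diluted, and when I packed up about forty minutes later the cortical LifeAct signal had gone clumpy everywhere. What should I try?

The drug is almost certainly arriving too late. On a coverslip it reaches the cell in seconds, but here it must diffuse through collagen, which takes tens of minutes for a millimetre of gel. The furrow starts within a few minutes of chromosome separation and closes in roughly ten. The clumpy LifeAct at forty minutes shows that the latrunculin was active and did get there eventually.

First measure the delay. Add drug to a spare gel, image LifeAct every 30 to 60 seconds in cysts at your usual depth, and note when the cortex breaks up. You need to dose about that far ahead of anaphase, which is hard to predict for any one cell. So mark many prophase and metaphase cells at similar depths, add the drug without waiting for separation, note the time and follow them all for at least an hour. Expect the earliest to divide normally, and keep those that enter anaphase as the drug takes hold. They should generally still separate their chromosomes, then fail to furrow and become binucleate. Plot each cell's outcome against the time from dosing to anaphase to find the useful window. The catch is that earlier actin loss also affects rounding, spindle orientation and junctions.

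If you need the drug to act only after anaphase onset, shorten the path. Cast a gel about 100 to 200 µm thick and choose cysts nearest the medium, or grow them on a thin Matrigel coat with 2% Matrigel in the medium, where they are barely covered. Replace the medium with warm drug solution, or add an equal volume at 2x, because a small drop mixes slowly. Remember to count the gel volume when calculating the final concentration. Going up to 5 to 10 µM, if you are below that, also brings the cells to an effective dose sooner.

If that is still too slow, puff drug from a micropipette placed beside the cyst, with a fluorescent dye to show its arrival, or release the cysts with collagenase and image them straight away. Should furrows still close after the cortex has visibly broken up, try latrunculin A, which is more potent and holds up better in serum.

Use a fresh gel for each attempt, since one addition doses every cyst in the dish, and run a matched DMSO control.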